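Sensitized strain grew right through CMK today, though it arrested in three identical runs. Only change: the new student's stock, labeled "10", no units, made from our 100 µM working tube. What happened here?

Almost certainly the cells were underdosed. A stock made from a 100 µM tube can't be 10 mM, so "10" probably means 10 µM. Used as 10 mM, it delivered a thousandth of your dose, or a tenth if it replaced the working tube. It could also mean a 1:10 dilution, which is again 10 µM.

1. Ask the student which volumes and solvent they used, and calculate today's actual dose.
2. Repeat with the old stock, the new stock and DMSO alone. Arrest with only the old stock confirms the new tube is at fault.
3. If both fail, dissolve fresh powder in anhydrous DMSO and use a freshly streaked strain.

Replace the tube with single-use frozen aliquots labeled with units, solvent and date, since CMK degrades in water.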